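Totals read low whenever some of the target stays in material that is left behind.

In a migration assay, cells crawl through a porous membrane and are counted on its underside. Over a day or more, some detach and settle in the well below. Discarding that well erases them from the result, although they made the crossing.

In a root colonization assay, seedlings are rinsed before their bacteria are counted. Strains that grow in thick clumps lose much of their biofilm to the rinse and score too poorly. In both assays, attachment decides what gets counted.

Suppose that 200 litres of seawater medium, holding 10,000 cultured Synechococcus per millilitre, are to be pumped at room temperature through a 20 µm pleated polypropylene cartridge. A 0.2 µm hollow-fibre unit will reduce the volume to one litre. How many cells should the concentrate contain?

The tempting answer is all two billion, but an intermediate stage has a chance to keep some, and these never reach the count. Here the cartridge is what gets left behind. Attachment probably works in reverse, with cells lost by catching on fibres, so gentler handling is no assured cure.

Expect roughly 1.3 billion. This figure comes from limited experience with such filters: 20 µm cartridges deliver about 55–65% of 1 µm cells, with pleated ones near the top. To approach the 95% of a 5 µm track-etched membrane, start with 35 µm pleated polypropylene. Count total input and output in replicate runs, and adopt it if it matches the membrane.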